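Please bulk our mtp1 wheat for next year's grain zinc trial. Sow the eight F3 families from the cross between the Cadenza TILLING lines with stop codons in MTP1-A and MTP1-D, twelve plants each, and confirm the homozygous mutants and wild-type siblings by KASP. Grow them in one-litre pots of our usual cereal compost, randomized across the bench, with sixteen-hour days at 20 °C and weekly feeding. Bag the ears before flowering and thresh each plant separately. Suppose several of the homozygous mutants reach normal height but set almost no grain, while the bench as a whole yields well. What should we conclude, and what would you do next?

It would be tempting to conclude that losing MTP1 impairs fertility, and disturbed zinc storage could conceivably do that. But the B copy is presumably intact, and only several of the mutants have failed. If others with the same genotype set grain normally, the two stop codons alone are not sufficient under these conditions.

Each Cadenza TILLING parent carries thousands of other induced mutations, and no backcrossing is mentioned. By F3, many will be homozygous, in different combinations in each family. A recessive defect in meiosis or pollen development would give just this picture of a full-sized plant with empty ears. I think that is the likeliest explanation, though KASP at the two target sites cannot test it. An unlinked mutation should affect wild-type siblings in the same families, whereas a linked one could follow the mtp1 allele and look causal.

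I doubt the growing conditions are responsible. Wheat self-pollinates readily inside bags, every plant was bagged, and randomization with a good overall yield argues against heat or feeding problems. Normal height also makes general zinc toxicity unlikely. However, a good bench average could hide a few sterile wild types, so I can't yet say that the failure is specific to mutants.

The trial is at risk too, because poorly filled ears can concentrate zinc in the remaining grains and mimic the improvement we hope to see.

For now, I would record this as sterility of unassigned cause, probably from the background. Since the plants are threshed separately, I would compare grains per ear by family and genotype, then take forward fertile mutants with their wild-type siblings from several families, keeping the lots separate and reporting the exclusions. If poor set instead follows the mutant genotype across families, I would backcross to Cadenza and see whether the two separate before attributing it to MTP1.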